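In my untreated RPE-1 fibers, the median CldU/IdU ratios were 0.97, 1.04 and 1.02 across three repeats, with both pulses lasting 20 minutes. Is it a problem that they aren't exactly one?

No, those are just what healthy untreated cells should give. Your three medians average 1.01 and fall on both sides of one, so there is no sign of a consistent bias between the labels.

A few percent of scatter is expected from pulse timing, fiber sampling and deciding where each tract ends. For scale, 4% of a 20-minute pulse is only 48 seconds.

Carry on with the same protocol, and compare each treated sample with the untreated control from the same repeat.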